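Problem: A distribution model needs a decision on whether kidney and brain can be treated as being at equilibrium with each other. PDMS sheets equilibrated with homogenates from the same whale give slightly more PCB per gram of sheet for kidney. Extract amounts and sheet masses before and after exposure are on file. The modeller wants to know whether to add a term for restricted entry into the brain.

Action: Rule out PCB carried by absorbed lipid first. Uptake differs between organs, often twofold, regardless of fattiness. Kidney sheets may gain around 0.6% and brain sheets 0.3%, creating an apparent kidney excess near 7% that a shared correction leaves untouched.

Recompute each concentration as A/[m(1 + Kf)], using that sheet's blank-corrected amount A, original mass m and fractional weight gain f. K is the compound's lipid/PDMS partition coefficient, or roughly 23. Those typical gains are tentative, so use your own. Consider the extra term only if the remaining gap exceeds replicate scatter.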